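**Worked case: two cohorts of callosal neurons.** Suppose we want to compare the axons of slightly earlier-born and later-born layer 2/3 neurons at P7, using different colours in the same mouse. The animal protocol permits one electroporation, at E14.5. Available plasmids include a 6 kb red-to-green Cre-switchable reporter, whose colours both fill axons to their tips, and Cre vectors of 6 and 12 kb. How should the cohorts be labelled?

Faint distal axons are the customary concern, but this reporter fills them in either colour.

The real difficulty is that one delivery must distinguish recipients lying at different distances from the source. A sieving medium offers a way to do so. Under an electric field, slow molecules stay near their starting point, while fast ones reach both near and distant targets.

The embryonic cortical wall probably behaves like this. Its distant targets are older cells already departing, and its near ones are progenitors at the ventricular surface, whose later offspring climb past the others. Thus a large plasmid preferentially marks late, superficial neurons, and a small one marks early, deeper neurons as well. Choosing the 6 kb Cre would forfeit this separation. Choosing the 12 kb Cre on the theory that it dilutes out first would lead us to name the cohorts backwards.

Matched mobility serves co-expression, so here we mismatch deliberately. Check supercoiling on an uncut gel, then mix the reporter at about 2 µg/µL with the 12 kb Cre at 15–25 ng/µL. Titrate each Cre stock toward equal red and green counts, comparing doses between hemispheres. Around 150 ng/µL can abolish the red and dim the green.

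Green neurons will tend to be the later, more superficial cohort. Expect overlapping bands, with means perhaps 30–40 µm apart. No formula gives the offset from plasmid lengths, so before tracing axons, measure soma distances from the pia and compare the colours within each pilot brain.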